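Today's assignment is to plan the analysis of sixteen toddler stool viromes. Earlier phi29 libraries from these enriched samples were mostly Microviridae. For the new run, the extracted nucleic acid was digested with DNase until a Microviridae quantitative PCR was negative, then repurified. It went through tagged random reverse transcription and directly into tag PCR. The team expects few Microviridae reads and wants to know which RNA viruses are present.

Is there any reason to doubt that expectation? Microviridae can remain dominant with this amplification when total nucleic acid goes in. Reverse transcriptase can copy their single-stranded DNA, and carried-over primer plausibly provides the other tag.

That route needs DNA templates, however, and ours were digested after extraction, when capsids no longer shielded them. The negative assay confirms their removal. Digestion before extraction would have left packaged genomes intact, but here I agree with the team and can run an ordinary RNA virome analysis.

I will trim tags, remove host and ribosomal reads, and assemble what remains. Next I will map to those contigs together with a gut virus catalog that includes RNA viruses. I will report families for each child, checking coverage along the genomes and comparing against the blanks before calling anything present.

Labs have had mixed experiences with how much DNA this amplification recovers, so I will glance at the Microviridae row during routine quality control. A low count is what this preparation should give.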